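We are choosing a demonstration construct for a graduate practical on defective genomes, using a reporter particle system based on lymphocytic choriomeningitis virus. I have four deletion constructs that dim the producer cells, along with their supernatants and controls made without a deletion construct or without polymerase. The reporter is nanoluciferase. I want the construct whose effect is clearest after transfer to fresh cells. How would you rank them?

Most people would first boost the fresh cells with nucleoprotein and polymerase plasmids. That could make all four look inactive, probably by supplying the proteins they compete for. Rank them in untransfected cells instead, dividing each signal by the no-deletion control and choosing the lowest reproducible ratio. First confirm that this control clearly exceeds the no-polymerase background and drops on dilution. Masking has limited support, from Tacaribe virus, so run supplemented cells alongside with their own control. Ratios that move toward one there would indicate it in your system.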